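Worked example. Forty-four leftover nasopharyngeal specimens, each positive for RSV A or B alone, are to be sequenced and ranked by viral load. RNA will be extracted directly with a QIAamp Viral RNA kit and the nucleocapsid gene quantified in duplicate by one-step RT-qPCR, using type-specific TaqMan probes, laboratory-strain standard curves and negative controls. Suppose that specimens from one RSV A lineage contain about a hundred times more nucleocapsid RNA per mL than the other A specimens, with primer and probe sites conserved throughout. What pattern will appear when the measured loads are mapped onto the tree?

Let's follow the copies. If we extract 140 µL, elute in 60 µL and use 5 µL per reaction, each well receives RNA from about 12 µL of specimen, before losses. Taking a rough 10^6 copies per mL for ordinary A specimens and 10^8 for the high lineage, we have about 10^4 and 10^6 copies per well. That is a gap of 6.6 cycles, with both values inside a normal standard curve.

Could the top end saturate and squeeze that gap? Even at 10^10 copies per mL, we load only about ten nanograms of viral RNA onto a column that handles micrograms of carrier. In the PCR, primers and probe start at around 10^12 molecules and run short only after the threshold is crossed. Neither step should flatten the difference.

Could the laboratory-strain standards distort it? With conserved binding sites, all the A specimens should amplify alike, and they share one curve. An error in its assigned concentration shifts them together, affecting only their ranking against B. Swab quality and day of illness may scatter loads tenfold or more, but that scatter is already part of the specimens' stated RNA content.

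So we expect that lineage to appear as a cluster of high-load tips on the RSV A tree, averaging about two logs above the other A specimens, or six to seven cycles earlier. It should sit towards the top of the A ranking, perhaps with some individual overlap. The B specimens form their own branch, with loads that the supposition does not predict.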